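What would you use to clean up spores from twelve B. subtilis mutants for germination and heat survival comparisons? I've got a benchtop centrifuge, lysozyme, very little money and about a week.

I'd use repeated cold water washes for all twelve, with the parent prepared alongside. It costs almost nothing and fits in a week. Keep the lysozyme in reserve, because any mutant with a defective coat may be damaged by it, biasing the very comparison you want.

Start with well-sporulated material, which saves most of the work. If you still need to grow it, spread three or four 2xSG or Schaeffer's plates per strain and give them about three days at 37 °C, until most spores are released. Scrape each strain into 30 to 40 mL of cold sterile water, spin at about 4,000 g for 20 minutes and wash three times. In a microcentrifuge, use aliquots at 10,000 g for two minutes.

Keep the suspensions at 4 °C and wash once or twice daily for three days while the remaining cells lyse. Each time, gently rinse the loose upper layer of debris off the firm spore pellet. Aim for at least 95% free, phase-bright spores, and watch for strains that turn dark during washing, since spontaneous germination is a phenotype itself. Give every strain the same washes and check that they end up similarly free of debris. Dirtier spores survive wet heat better, especially from plates, so uneven cleaning can pass for a phenotype.

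If some stay dirty, compare heat-resistant counts on a small aliquot with and without lysozyme. Provided every strain tolerates it, treat them all with 0.5 to 1 mg/mL in Tris buffer for 30 to 60 minutes at 37 °C, then wash four or five times. If any are sensitive, borrow some Histodenz and use it on every strain instead. Layer spores in 20% over 1 mL of 50%, spin at about 15,000 g for 10 minutes and wash the pellet well. About 10 g covers the set.

Store the spores cold and dark in water, and compare them at the same age and OD. For heat survival, take every starting count after 20 minutes at 65 to 70 °C to kill vegetative cells. Germination by OD also needs clean material, so if time runs short, clean fewer strains properly. Confirm any interesting mutants with an independent crop.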